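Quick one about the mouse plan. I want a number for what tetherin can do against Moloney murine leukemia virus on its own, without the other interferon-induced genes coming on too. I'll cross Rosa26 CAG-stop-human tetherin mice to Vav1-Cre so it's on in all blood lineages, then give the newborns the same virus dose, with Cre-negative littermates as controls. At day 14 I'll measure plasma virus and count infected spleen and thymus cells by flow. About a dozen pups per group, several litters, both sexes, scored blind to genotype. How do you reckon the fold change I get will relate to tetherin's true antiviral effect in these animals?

It should be a fair estimate of what the added tetherin does in these animals, within the sampling error of a dozen pups per group.

The thing I weighed was the CAG promoter, which may well give more tetherin than interferon would. That would matter if you were claiming to measure how much the natural gene contributes to an interferon response. But you're asking what tetherin can do when switched on alone, so forced expression is the treatment you intend, and any restriction it produces is real in these mice.

The comparison suits that question. Vav1-Cre is active before birth and covers the blood lineages in which Moloney mainly replicates. The littermates share the genetic background, endogenous mouse tetherin and virus dose, and blind scoring across several litters guards against bias. Plasma virus will reflect both release and spread, while the spleen and thymus counts show how far infection got, so those ratios needn't match.

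Analyse log titres with litter as a blocking factor, and report the fold change and confidence interval as the day 14 effect of constitutive human tetherin in blood cells.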